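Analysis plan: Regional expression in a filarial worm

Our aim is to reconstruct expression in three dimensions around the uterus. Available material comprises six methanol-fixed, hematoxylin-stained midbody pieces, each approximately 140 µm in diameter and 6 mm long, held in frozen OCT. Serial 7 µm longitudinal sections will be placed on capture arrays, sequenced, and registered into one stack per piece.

Registration needs nearly complete series, yet aligning the original blocks would leave internal tilt uncorrected. By (diameter − length × tan(tilt))/thickness, one degree leaves five of twenty full-length sections. We will therefore recover each piece cold, clear away old medium, and seat it along its length on OCT previously faced on the chuck. It will be frozen under chilled OCT and cut at unchanged head and chuck orientations. Because validation is scant, we will first compare RNA integrity in re-embedded and conventionally embedded surplus tissue.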